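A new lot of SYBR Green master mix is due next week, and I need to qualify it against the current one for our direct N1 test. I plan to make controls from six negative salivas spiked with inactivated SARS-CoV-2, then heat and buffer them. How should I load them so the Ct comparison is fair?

Rest the buffered controls for at least five minutes, then supply both lots from the same supernatants. Remixing just before loading delays Ct and wipes out some positives, which could make good reagent look faulty. Settling only reduces misses, so a saliva failing with both lots doesn't condemn the new one.

This effect differs across labs. Using your current lot, run mixed and settled portions of each control in replicate on one plate, looking for repeatable delays or dropouts with mixing in any saliva. Judge the new lot on the settled portions.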